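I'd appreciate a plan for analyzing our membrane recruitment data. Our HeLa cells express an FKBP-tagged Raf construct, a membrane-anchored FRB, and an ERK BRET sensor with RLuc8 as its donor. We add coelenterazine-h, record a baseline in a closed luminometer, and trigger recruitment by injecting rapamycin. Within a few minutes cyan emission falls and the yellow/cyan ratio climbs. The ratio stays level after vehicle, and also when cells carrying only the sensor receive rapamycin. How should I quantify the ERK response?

RLuc8 emission with coelenterazine-h can be suppressed for up to about two minutes by external light near 440 nm, which raises the yellow/cyan ratio as though the sensor had been activated. This matters when recruitment is driven by illuminating a photoreceptor such as CRY2, and it is the reason to use a short 490 nm pulse in those experiments.

Your trigger is an injected drug, and the cells sit in a closed luminometer. They receive no stimulating light, so that cause is absent and standard analysis applies. Falling cyan is expected when more donor energy passes to the acceptor.

Subtract the background from both channels and calculate yellow divided by cyan at every time point. Divide each well's trace by its mean ratio before injection, then subtract the corresponding vehicle trace. Summarize the peak change and the time to half of that peak, using independent experiments as replicates. Given your level controls, you can interpret the rise as recruitment-driven activation of the ERK sensor and keep your acquisition protocol.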